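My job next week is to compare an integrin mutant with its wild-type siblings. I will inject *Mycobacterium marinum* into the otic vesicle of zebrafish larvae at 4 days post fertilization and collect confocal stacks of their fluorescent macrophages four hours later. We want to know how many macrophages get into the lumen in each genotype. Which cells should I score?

At this age, macrophages gather around the infected vesicle during the first five hours, so an interior count misses recruited cells. If my question were recruitment, I would image the surroundings against mocks, then try counting both regions or inject at three days.

But I have been asked about entry itself. A cell outside the wall has not entered, whatever kept it there, so excluding it is correct. I will count within the vesicle's outline, use the same rule for both genotypes, and report the result as macrophage entry.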